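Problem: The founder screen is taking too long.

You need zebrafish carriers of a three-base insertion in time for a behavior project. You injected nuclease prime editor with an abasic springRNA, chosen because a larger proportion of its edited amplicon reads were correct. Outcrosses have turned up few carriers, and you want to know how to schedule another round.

That proportion leaves out unedited reads. An abasic spacer can raise it just by suppressing scaffold-containing alleles, which in embryos do not measurably become exact ones as they can in cultured human cells.

Divide exact reads by all reads, and size the next round from that figure. If it is too low, switch to a pegRNA carrying roughly 13 nt of homology, which typically gives severalfold more exact insertions. Confirm the gain in about ten embryos, because loci vary. Meanwhile, keep sequencing offspring from existing adults, since springRNA founders can still transmit.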